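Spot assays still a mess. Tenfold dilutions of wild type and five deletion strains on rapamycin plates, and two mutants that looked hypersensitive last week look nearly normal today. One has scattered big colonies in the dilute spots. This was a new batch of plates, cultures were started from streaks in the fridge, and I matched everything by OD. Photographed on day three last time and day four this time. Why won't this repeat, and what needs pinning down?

My best bet is that weaker plates and the extra day let the sensitive strains catch up, and that the mutant with big colonies is also a mixed culture. Compare wild type in the two photographs first. If it grew much better this time, suspect dose or timing.

- The new plates may hold less active drug, since rapamycin is sensitive to heat, light and aging in solution. Use a fresh aliquot of DMSO stock, dilute it so you can pipette accurately, and mix it thoroughly into agar cooled to about 55°C. Pour equal volumes, store dark at 4°C and use within a week.
- Day four can hide a difference that was clear on day three, because rapamycin slows growth rather than killing. Photograph on days two, three and four, and always score the same day.
- Big colonies in dilute spots suggest that a suppressor or contaminant was already common in the culture, as new mutants would appear mainly in the dense spots. Restreak from the freezer and test three separate colonies.
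- Fridge streaks give variable lag and viability, which OD cannot reveal. Dilute fresh overnight cultures to OD 0.15, grow to 0.6 to 0.8, adjust to 0.5 and spot 3 to 5 µL of each dilution.

One experiment should separate these. Spot fresh and fridge-derived cultures side by side on the current batch and on newly poured plates with 0, 2.5, 5, 10 and 20 ng/mL rapamycin, adding your usual dose if it differs. Keep DMSO constant, and include tor1Δ as a sensitive control if you have it. A difference between batches implicates the plates, one between cultures implicates the inoculum, and a phenotype that fades daily implicates timing. Then settle on the dose that visibly slows wild type while stopping the sensitive control.

If fresh isolates still disagree, check the deletions by PCR and remake any doubtful strain. If the effect is simply small, doubling times in liquid will resolve it better than tenfold spots.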